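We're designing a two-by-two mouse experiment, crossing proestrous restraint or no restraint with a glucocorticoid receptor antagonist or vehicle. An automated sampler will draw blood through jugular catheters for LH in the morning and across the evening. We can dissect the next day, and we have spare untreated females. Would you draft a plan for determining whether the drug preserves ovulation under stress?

Build the endpoint on a search of both complete oviducts, applied equally in all four arms. After proestrous stress, most mice with no detected surge have no oocytes, but occasionally one has oocytes past the ampulla. Missing her in the stressed vehicle arm would exaggerate the drug's benefit, and missing her in the drug arm would understate it. Dense LH sampling cannot substitute for looking.

The evidence comes from very few mice of a single strain given a new cage, restraint and predator odor together. Restraint alone and your antagonist are open cases, which this plan will check.

1. Schedule dissection for about 16 to 17 hours after the expected LH peak. Remove each oviduct with its ovary and a short piece of uterus.
2. Include unstressed, untreated females in each session, and verify that their ampullae are swollen and contain cumulus-enclosed oocytes.
3. Place the tissue in buffered saline, prick any swollen ampulla and count its contents.
4. For every unswollen or empty ampulla, work down the whole oviduct with fine needles. Log how many oocytes you find, where they lie, and whether the tube was damaged. Keep doing this even if the first cohorts reveal nothing.
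5. Sort mice into those with ampullary oocytes, those with oocytes further down, and those with none on either side.
6. Analyze surges separately, for example using the mean of proestrous morning LH plus three standard deviations as the threshold. A stressed mouse can have ampullary oocytes without a detected surge, or none with LH just over the line.

Lower oocytes could reflect early ovulation or accelerated transport, so they cannot show that the drug preserved normal timing. Present all three categories for each arm, and mark the lower one as timing unconfirmed.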